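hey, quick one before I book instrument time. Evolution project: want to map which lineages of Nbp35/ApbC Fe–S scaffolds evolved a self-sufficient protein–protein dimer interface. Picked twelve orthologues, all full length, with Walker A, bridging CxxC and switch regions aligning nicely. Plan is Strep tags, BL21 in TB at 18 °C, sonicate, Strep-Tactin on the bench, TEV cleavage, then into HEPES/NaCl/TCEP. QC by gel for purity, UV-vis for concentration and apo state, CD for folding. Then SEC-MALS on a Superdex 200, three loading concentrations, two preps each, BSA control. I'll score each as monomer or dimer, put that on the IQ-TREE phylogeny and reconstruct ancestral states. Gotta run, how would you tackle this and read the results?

What I need from each dimer call is evidence that protein contacts alone hold the subunits together, so I'm wondering what else could join them. ATP can promote dimerisation in this family, but there is none in your buffer, and retained nucleotide should raise the 260/280 ratio. Tags are cleaved, TCEP should suppress intersubunit disulfides, and CD will catch gross misfolding. MALS doesn't depend on shape, and three loadings should expose a weak equilibrium within that range.

The bridging CxxC concerns me more. A surviving Fe–S cluster would link two subunits, though bench purification will probably destroy most of it, and UV-vis would show what remains. But two vacant CxxC motifs can also form a four-cysteine zinc site. TB supplies zinc, TCEP keeps the thiols available while barely chelating it, and you list no chelator. Zinc has no visible absorbance and adds negligible mass, so a zinc-bridged dimer could look pure, folded and apo. It could also persist across loadings and repeat in both preps, while BSA would reveal nothing.

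I wouldn't expect this to affect all twelve equally just because the motif is conserved. Zinc occupancy could vary with neighbouring residues and expression level, and related proteins may behave alike. The tree could then show a convincing history of metal retention that you would read as interface evolution.

I'd book the time with one addition: run each orthologue with and without EDTA treatment under reducing conditions, keeping EDTA in the treated running buffer and confirming metal removal by ICP-MS. Score a self-sufficient interface only where the dimer persists with zinc and iron well below one atom per dimer. A dimer that dissociates while still passing your CD check is probably metal dependent. I can't tell how many preps will carry zinc, but I'm fairly confident the risk is worth excluding before you reconstruct ancestors.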